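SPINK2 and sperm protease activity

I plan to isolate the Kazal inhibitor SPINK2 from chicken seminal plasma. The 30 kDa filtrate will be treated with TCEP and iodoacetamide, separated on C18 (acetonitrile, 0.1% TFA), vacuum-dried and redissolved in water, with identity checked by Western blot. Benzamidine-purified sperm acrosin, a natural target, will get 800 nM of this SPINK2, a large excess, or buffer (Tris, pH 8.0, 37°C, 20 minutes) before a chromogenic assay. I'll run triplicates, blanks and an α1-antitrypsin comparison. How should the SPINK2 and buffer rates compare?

Let's follow one SPINK2 molecule through the preparation. In seminal plasma it is a small Kazal domain with three disulfide bonds. These brace its reactive loop in a shape that fits acrosin's active site, and hold the molecule together if that loop is cut. It passes through the 30 kDa filter still folded and active.

Next we give it TCEP, which opens the disulfides, and iodoacetamide, which permanently caps the freed cysteines. A domain this small has little hydrophobic core to hold it in shape without those bonds. Could some molecules escape? With mild treatment and no denaturant, some might, and a large excess of a tight inhibitor could make survivors matter. But this treatment is meant to go to completion, opening one bond tends to expose the others, and C18 will tend to separate native survivors from the modified protein. We shouldn't count on them.

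Then it meets acetonitrile, acid and drying. We might suspect these, but intact Kazal inhibitors generally tolerate them and recover in water. Our molecule cannot recover, because its disulfides can no longer form. The Western blot can still look convincing, since antibodies can recognise an unfolded chain.

Finally it spends 20 minutes with acrosin at pH 8 and 37°C. It is now a floppy peptide that is more likely to be cleaved than to block the enzyme. At 800 nM, it should compete negligibly with a chromogenic substrate typically used at hundreds of micromolar.

We should therefore expect the SPINK2 and buffer rates to be about the same, which would tell us nothing about native SPINK2. Any inhibition by α1-antitrypsin would only show that the assay can detect inhibition. We should omit TCEP and iodoacetamide from the functional preparation, locate the native C18 peak afresh, and alkylate only an aliquot for identification. That native material should strongly lower the acrosin rate.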